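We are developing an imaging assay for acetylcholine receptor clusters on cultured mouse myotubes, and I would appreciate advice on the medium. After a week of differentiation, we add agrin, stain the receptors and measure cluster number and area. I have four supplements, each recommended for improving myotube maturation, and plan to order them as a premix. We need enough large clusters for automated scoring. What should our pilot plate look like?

The usual pilot combines everything and confirms strong myosin staining, but that cannot tell you whether the medium helps receptor clustering. Maturation is a different endpoint, and supplements can counteract each other. In hepatocytes, for example, a five-compound differentiation medium is poor for malaria schizonts although three components are beneficial alone. Your supplements may behave differently, so buy them separately and find out.

Lay out base-medium wells, wells for each supplement alone, and wells with all four. Use one cell batch and one agrin lot, match the solvent, and maintain each treatment during agrin exposure. Decide beforehand whether cluster number or size matters more, and allow enough time for size differences to develop.

Score the two separately, and record myotube coverage so that detachment cannot masquerade as weak clustering. Compare medians from at least three independent differentiations.

Take the strongest single supplement as your working choice, provided it improves on the base. Order a premix only once that exact combination has outperformed both the base and its strongest ingredient side by side.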